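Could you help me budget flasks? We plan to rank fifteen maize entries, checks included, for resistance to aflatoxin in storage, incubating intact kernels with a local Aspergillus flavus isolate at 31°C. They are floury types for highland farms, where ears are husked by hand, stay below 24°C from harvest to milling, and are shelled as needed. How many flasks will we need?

The count depends on whether one setting can fairly rank diverse entries. Bacteria ranked for iron-binding compounds on one food source, for instance, can change places on another. In maize, resistance at 31°C can vanish at 35°C, so parents for hot stores need a second screen. That failure requires heat, however, and your grain stays below 24°C.

Go ahead at 31°C alone, which separates entries that a cool assay may leave indistinguishable. Fifteen entries, with three replicates in each of two runs, make 90 flasks. Allow 10 g of kernels per flask at 25% moisture, and five days per run, then measure toxin and sporulation.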